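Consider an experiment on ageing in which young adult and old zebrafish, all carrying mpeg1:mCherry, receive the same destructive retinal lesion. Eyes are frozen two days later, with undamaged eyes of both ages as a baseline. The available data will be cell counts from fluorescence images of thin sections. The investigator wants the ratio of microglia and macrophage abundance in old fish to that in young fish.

Build the ratio from L-plastin-positive cells, whatever their mCherry signal, and verify their identity with Mpx and H&E. The reason follows from how a cell enters the count.

Suppose a section contains M microglia and macrophages, of which a fraction p shows the reporter. The red count is R = pM, so

R(old) / R(young) = [p(old) / p(young)] × [M(old) / M(young)].

This gives the desired ratio only if p is equal at both ages. In control retina p is essentially 1, but after acute destruction many apparent macrophages lack signal. Controls therefore cannot calibrate injured eyes, and nothing guarantees that p falls equally with age. Requiring both markers retains the same factor p.

An L-plastin count is instead approximately L = M + N + O, where N represents neutrophils and O other leukocytes. The reporter term has disappeared, leaving extra cells that can be investigated.

1. To obtain L, cut 5 µm cryosections and retain their neighbours. Use 20% goat serum for 30 minutes, titrated rabbit anti-zebrafish L-plastin overnight, a green or far-red secondary for one hour, and then DAPI.
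2. In three or four non-adjacent sections per fish, outline the tissue between the bases of the outer nuclear and ganglion cell layers. Follow the edge of dense DAPI where the latter is lost.
3. Count intact nuclei surrounded by L-plastin, excluding engulfed pyknotic ones.
4. Since injury changes thickness, express density as 100 × L / length in µm along the outer nuclear layer's base.
5. Estimate N with Mpx on neighbouring sections in every group. Confirm by H&E that irregular, vacuolated, debris-containing cells dominate. If so, and N is small, M ≈ L. Otherwise, subtract neutrophil density or compare total leukocytes.
6. Divide the old group's mean density by the young group's.

Without lymphocyte markers, O remains unmeasured. The fall in p is also supported by only one lesion model, so check it at each age by calculating 1 − (double-positive cells / L).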